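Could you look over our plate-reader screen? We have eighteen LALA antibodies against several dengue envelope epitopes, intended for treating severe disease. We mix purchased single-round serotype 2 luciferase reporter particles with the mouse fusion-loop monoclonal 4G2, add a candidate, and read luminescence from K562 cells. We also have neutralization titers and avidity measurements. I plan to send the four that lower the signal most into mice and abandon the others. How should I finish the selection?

Keep all eighteen until you have replaced 4G2 with human immune serum. Candidates appear to act partly by competing with the enhancer, so your screen may favor those that displace one fusion-loop antibody. Patients carry a different mixture, against which your rejects might work. Mouse immune serum can mislead in the same way.

1. Get convalescent sera from several people with primary serotype 1, 3 or 4 infections. Keep them unpooled.
2. Titrate each with your particles on FcγRIIA-bearing K562 cells, and choose the dilution giving the most light. Confirm that the reader is within its linear range.
3. Incubate particles with that dilution for 30–45 minutes. Add candidates in twofold steps down from 2,000 ng/mL, incubate similarly, and add cells. Read at 48 hours if that suits your reporter.
4. Subtract cell-only background, then divide the signal with serum plus candidate by the signal with that serum alone. A ratio under about 0.5 at 1,000 ng/mL suggests protection. Across epitopes, give this more weight than neutralization or avidity.
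5. Pilot each serum in mice, since one serum's dose will not carry over to another.
6. Give serum one day before sublethal challenge and treatment one day after. For each serum, include the candidates, a nonbinding LALA antibody and a known protector. Add a nonimmune human serum group.
7. Confirm that the nonimmune and known-protector groups survive and that the nonbinding groups reach humane endpoints. Then eliminate on human-serum survival, preferably with two or more donors. If space is short, hold untested candidates in reserve.

The cutoff comes from few antibodies and from flow cytometry, so plot your luminescence ratios against survival for each serum and adjust it. The animal evidence for human serum is also thin, and it may simply be an easier test. Look for agreement among your donors.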